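When does a substitute change more than you intended?

Microbiologists replace tyrosine with phenylalanine to prevent phosphorylation. In the tail of one bacterial kinase, however, the mutant acts as though it were phosphorylated, probably because the missing hydroxyl group also held neighbouring subunits together.

Pharmacologists use the mutation R509H to separate dimers of the kinase BRAF. It also weakens the binding of certain drugs, so a lost drug response can exaggerate the need for dimers. Both tools disturb a second function along with their target.

**Exercise**

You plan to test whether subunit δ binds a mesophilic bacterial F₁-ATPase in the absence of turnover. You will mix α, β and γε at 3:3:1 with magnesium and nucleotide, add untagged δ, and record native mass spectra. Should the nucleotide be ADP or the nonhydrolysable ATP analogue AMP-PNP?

**Solution**

AMP-PNP is another substitute meant to remove one function, and such changes can spread to whatever shares the same parts. Here the catalytic sites lie between subunits, so the second casualty could be assembly. Because δ appears to bind only complete rings, you might wrongly decide that its binding needs turnover.

Start with ADP. Nucleotides are not interchangeable even where assembly needs no hydrolysis: in one bacterial F₁, ADP and ATPγS give α₃β₃γε, whereas AMP-PNP gives nothing beyond α₂β₂γε. The third αβ pair seems especially sensitive to the nucleotide site. Results differ between laboratories, so check each ligand beside ATP, using 2 mM nucleotide and 2 mM MgCl₂ for an hour at 4 °C. Keep both in the measurement buffer, and confirm the full mass, about 378 kDa, before adding δ.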